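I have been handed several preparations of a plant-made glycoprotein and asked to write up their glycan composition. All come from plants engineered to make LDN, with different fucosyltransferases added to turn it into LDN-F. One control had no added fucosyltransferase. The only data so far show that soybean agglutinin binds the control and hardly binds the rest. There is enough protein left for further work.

What can I claim already? Little accessible LDN remains. I cannot say it all became LDN-F, because an antenna with no GalNAc would be equally invisible to the lectin.

First I will look up the enzymes. From schistosome FucTD or FucTE, I expect mostly LDN-F with no detectable fucosylated terminal GlcNAc. From hybrid FucT9a, I expect less LDN-F, a good deal of that side product, and some truncated glycans. Whether the side product reflects direct fucosylation of GlcNAc or later GalNAc removal is unsettled.

Next I will probe every preparation, including the control, with anti-LDN-F. A faint band despite lost lectin binding would send me looking for side products. Even a minor motif can stain clearly, though, so I need spectra for proportions.

I will free the glycans with PNGase A, attach anthranilic acid, and measure them in negative mode. Then I will digest with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase together and measure again. Survival alone will not prove LDN-F, since fucosylated GlcNAc also resists. The deciding evidence is the 203 Da gap between them.

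For assignments, I will use m/z ≈ 1030 + 203 × antennary HexNAc residues + 146 × fucoses + 132 × xyloses, remembering to count core fucose. With both core decorations, the side product falls at 1657 and single LDN-F at 1860. Anything at 1714 might be LDN or two terminal GlcNAcs, so I will call it LDN-F without core fucose only if it survives.

My estimate for each product will be its intensity over all glycan intensity after digestion. Before trusting it, I want complete digestion of the control and a sample ranking consistent with the blot.

The report will give fucosylated GlcNAc its own column and warn that it could contribute to binding by fucose-recognizing receptors. Samples without spectra will get only a qualitative description. My expectations rest on semiquantitative evidence from one carrier in Nicotiana benthamiana, so I will remeasure whenever the enzyme, carrier or host changes.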